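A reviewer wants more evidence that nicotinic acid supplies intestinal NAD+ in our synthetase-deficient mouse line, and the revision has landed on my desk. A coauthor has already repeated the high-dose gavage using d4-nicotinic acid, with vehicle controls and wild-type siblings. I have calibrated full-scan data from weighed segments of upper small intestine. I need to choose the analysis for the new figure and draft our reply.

Most people would pull out the M+3 NAD+ trace and let the claim stand or fall on it. That will confirm the tracer works in the siblings, but it could make me withdraw a correct claim about the mutants. There, nicotinic acid may serve only as a ribose carrier. Once it becomes nicotinic acid riboside (NAR), BST1 can switch its ring for unlabeled nicotinamide, giving nicotinamide riboside (NR) and then deuterium-free NAD+.

My main panel will therefore stack M+0 through M+4 in nmol per gram, corrected for natural abundance. Beside it, I will show each genotype's dosed-minus-vehicle difference in mean total, unlabeled and labeled NAD+, with confidence intervals. Our claim of a larger pool rests on the total.

A second panel will show NAR, NR and nicotinamide isotopologues. If the unlabeled gain roughly matches the total gain, and labeled NAR and unlabeled NR both increase, I can argue for synthesis by exchange. If the ribosides stay flat, I must concede that reduced consumption could explain it. Either way, establishing BST1's role would take a double knockout.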